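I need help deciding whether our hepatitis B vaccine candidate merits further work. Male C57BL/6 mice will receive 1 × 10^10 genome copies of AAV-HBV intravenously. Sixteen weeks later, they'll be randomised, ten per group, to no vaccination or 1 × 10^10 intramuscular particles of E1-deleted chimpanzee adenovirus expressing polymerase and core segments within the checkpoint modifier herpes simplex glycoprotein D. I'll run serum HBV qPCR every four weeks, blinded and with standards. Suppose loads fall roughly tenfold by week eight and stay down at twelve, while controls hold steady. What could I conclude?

Let's start with what keeps the serum signal up. By sixteen weeks, AAV-HBV has established stable production from the liver, and the injected vector has long since left the blood. Circulating virions turn over quickly, so a sustained tenfold fall means that production has dropped or clearance has stayed higher. Steady, randomised controls argue against spontaneous decline or assay drift.

Now, we have no irrelevant-antigen vector, so could adenovirus or glycoprotein D do this alone? Innate cytokines can suppress HBV replication, but we'd need about 90% suppression in the liver, persisting three months after one intramuscular dose of a nonreplicating vector. That innate burst lasts days, and replication rebounds when it subsides. Glycoprotein D acts mainly where it is expressed, helping prime T cells against the accompanying antigens. A nonspecific effect is therefore a poor explanation for this size and timing, whereas polymerase- and core-specific T cells fit both.

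We should also ask how much a fall in serum DNA tells us about the liver. T cells can suppress replication through cytokines while leaving the template and surface antigen production largely intact. That could account for the whole tenfold drop, so it limits any claim of clearance, although the antiviral effect would still be real. These mice also lack the spreading infection of human disease.

So we could conclude that vaccination produces roughly one log of suppression, sustained through twelve weeks in established carriers and most likely driven by HBV-specific immunity. That merits further work. Next we'd measure HBsAg, ALT, liver HBV DNA and RNA, and liver HBV-specific CD8 T cells, with longer follow-up for rebound. A glycoprotein D vector carrying an irrelevant antigen, plus CD8 depletion, would confirm the mechanism in that next study.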